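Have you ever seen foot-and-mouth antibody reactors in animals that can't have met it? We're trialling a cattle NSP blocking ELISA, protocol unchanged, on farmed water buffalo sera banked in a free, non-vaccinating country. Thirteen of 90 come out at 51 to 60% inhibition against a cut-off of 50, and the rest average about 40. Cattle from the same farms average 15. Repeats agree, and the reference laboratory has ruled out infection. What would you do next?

Nonspecific NSP reactors are well recognised, but here the whole buffalo population is shifted upwards. Your thirteen look like the upper tail of a negative population that doesn't fit the cattle dilution and cut-off. Most likely, something in normal buffalo serum hinders binding of the detecting antibody. Different collection or storage is the next possibility.

1. Plot all 90 results, looking for one continuous peak, and compare by farm, age, haemolysis and storage history.
2. Run about 20 fresh buffalo sera beside banked ones. If both average around 40, it is a species effect. If the fresh ones read like cattle, validate on fresh samples.
3. Run negatives, including the thirteen, in duplicate at the kit dilution and three further twofold steps. Nonspecific blocking may dilute out before true antibody does, though this needs checking for your kit.
4. Ask the reference laboratory to run the same series on sera from infected buffalo, including weak positives. Until then, you won't know how much sensitivity greater dilution or a higher cut-off costs. Among dilutions giving no false positives, choose the one detecting the most infected animals.
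5. If dilution alone doesn't solve it, set a provisional buffalo cut-off, for example at the 99th percentile of 300 or more negatives from several herds. Confirm either change on separate animals.
6. If the groups still overlap, try another manufacturer's NSP kit, with a different detecting antibody.

Ask the manufacturer for water buffalo data now, and put a pooled buffalo negative on every plate. Since the disease is notifiable, agree how reactors will be reported and confirmed before routine testing starts.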